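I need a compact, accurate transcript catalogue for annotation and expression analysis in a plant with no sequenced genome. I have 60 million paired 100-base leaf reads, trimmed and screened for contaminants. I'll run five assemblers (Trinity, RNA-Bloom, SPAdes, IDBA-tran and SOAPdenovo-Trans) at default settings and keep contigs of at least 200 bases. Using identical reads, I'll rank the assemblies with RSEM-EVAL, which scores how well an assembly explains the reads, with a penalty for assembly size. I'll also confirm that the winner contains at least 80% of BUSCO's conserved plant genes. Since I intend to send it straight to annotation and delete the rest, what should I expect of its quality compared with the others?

Leaf reads are spread very unevenly, with a few photosynthesis genes supplying a large share and thousands of other genes contributing little. RSEM-EVAL adds up evidence over reads, so abundant transcripts will have the greatest say in our ranking. Contamination and unequal input are minor concerns, since every assembler gets the same screened data.

The reads also have no fixed home. The scoring model reallocates them among whichever contigs an assembly offers, so an extra, nearly identical contig earns credit whenever some reads fit it better. It might represent an allele, a retained intron or a recurring library artefact. Would the size penalty stop that? At roughly 1.4 natural log units per base, another 1,500-base contig costs about 2,100 units. Removing one mismatch gains a read around six units, so several hundred improved reads can pay for the whole copy. With 60 million pairs, many genes could clear that threshold. Assemblers that retain many variants, as Trinity and RNA-Bloom tend to, can therefore outscore a more compact assembly, while errors in rare transcripts cost comparatively little.

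BUSCO would catch a badly incomplete winner, but its completeness total includes duplicated genes and says little about chimeras or surplus contigs. The 200-base cutoff removes only short debris. Long, redundant contigs would pass both checks, then inflate our annotation and split reads among near copies, making transcript expression estimates less stable.

We should expect the winner to explain the reads best and probably recover conserved genes well, with a real risk that it is more redundant, and no more accurate, than some runners-up. We can be fairly confident of that risk, though labs report mixed results on the score's tolerance of redundancy, and we cannot predict the order for this plant. We should keep all five assemblies until we have collapsed near-identical contigs in each and compared them on contig count, BUSCO duplication and full-length matches to related plants' proteins, alongside the score. Only the assembly that holds up in that comparison should go on to annotation.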